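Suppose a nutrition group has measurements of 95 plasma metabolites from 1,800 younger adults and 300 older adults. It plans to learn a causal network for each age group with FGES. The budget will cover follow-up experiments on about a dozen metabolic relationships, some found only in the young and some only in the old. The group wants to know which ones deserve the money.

**1. How should the group rank relationships specific to younger adults?**

It should bootstrap each age group at its own size. Draw 1,800 younger and 300 older adults with replacement, fit both networks, and repeat, perhaps 200 times. Score each edge as the fraction of younger graphs containing it minus the fraction of older graphs containing it.

Trimming the younger group to 300 looks fairer, but for edges unique to the larger dataset, full-size bootstrapping gives as good an area under the ROC curve (AUROC) or a better one. Trimming lowers that dataset's edge frequencies, which likely sacrifices more signal than the bias correction is worth. Even at full size, weak shared relationships missed in the older group can rank near the top.

**2. Can the bottom of that ranking supply the candidates for older adults?**

Those need their own calculation. Keep the older group's bootstraps, repeatedly draw 300 younger adults without replacement, refit, and take older frequency minus younger frequency. In this direction matching ties or wins on AUROC. Precision-recall performance is sometimes worse, however, which matters with only a dozen experiments.

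**3. What should happen before the money is committed?**

The pattern holds for sparse linear Gaussian networks and for biomedical data with artificial differences, but it has not been established for distinct populations such as age groups. To check it, split the younger adults six to one and permute a few different metabolites in each part. Fit reference graphs to the full younger dataset with each set of metabolites permuted in turn, and score both schemes in both directions against them. Then compare the schemes on realistic simulations with 1,800 and 300 samples, including precision near the top.

If one scheme wins or ties both ways on the chosen metric, use it throughout. If each wins in its expected direction, choose the experiments from the two separate rankings.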